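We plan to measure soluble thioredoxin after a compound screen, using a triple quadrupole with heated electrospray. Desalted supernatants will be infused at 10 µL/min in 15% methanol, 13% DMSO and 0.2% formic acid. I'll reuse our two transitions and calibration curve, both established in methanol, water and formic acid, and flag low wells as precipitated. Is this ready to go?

Your calibration and your samples use different solvents, and you watch only a small part of the spectrum. Under those circumstances, signal that merely moves elsewhere looks exactly like missing material.

Each transition starts from one charge state. If DMSO drains those states into lower ones, the old curve will underestimate the protein, and you will flag precipitation that never occurred.

People often expect the opposite shift because DMSO persists in droplets. Yet around 5–15% can lower charge even in acid-unfolded proteins, by two or three near 15%, possibly by making them more compact. Not every lab sees this, and I can only suspect it for thioredoxin on your instrument.

So run one check before the plate. Infuse a standard with and without 13% DMSO, using the final source settings, and scan the entire envelope. Growth of lower states as the higher ones fade would indicate a shift. Choose the two strongest adjacent precursors in the DMSO mixture, reoptimise fragments and collision energies if they have changed, and make the calibration curve in that same mixture.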